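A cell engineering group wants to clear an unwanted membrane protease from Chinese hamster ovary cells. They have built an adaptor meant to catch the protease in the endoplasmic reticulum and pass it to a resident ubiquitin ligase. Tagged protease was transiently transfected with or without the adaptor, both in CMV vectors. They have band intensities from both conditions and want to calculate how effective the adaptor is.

Consider a simplified cell that makes protease at rate s and loses it with background rate constant k. Its steady level is s/k. If the adaptor adds a disposal flux J, the level becomes (s − J)/k, so

fraction remaining = 1 − J/s.

Disposal needs the cell's own ubiquitination and extraction factors, whose capacity C limits J. The fraction remaining therefore cannot fall below 1 − C/s. If CMV drives synthesis at ten times capacity, at least nine tenths remains, however much adaptor binds. Well below capacity, J is roughly proportional to s, and the fraction stops depending on expression.

The variable to change first is therefore s. Move the protease to a weaker promoter, such as SFFV U3, checking its strength in hamster cells. Titrate its plasmid downward at constant total DNA until the fraction levels off while the bands remain quantifiable. Only then titrate the CMV adaptor. Divide the protease's with/without ratio by that of an unrelated protein with the same tag and vector, and confirm turnover by a chase.

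The capacity limit is an inferred model. If lowering expression leaves your fraction unchanged, the original vectors will serve.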